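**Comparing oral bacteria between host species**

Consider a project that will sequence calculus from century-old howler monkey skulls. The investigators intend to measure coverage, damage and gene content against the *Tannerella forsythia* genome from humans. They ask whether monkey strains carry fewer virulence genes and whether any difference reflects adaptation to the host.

The comparison requires that both hosts carry the same species, which mapping to one genome cannot show. Relatives of *T. serpentiformis* have been mistaken for *T. forsythia* in a few howler monkey samples and one human sample. Humans also carry the closer *Candidatus* Tannerella abscondita, whose assemblies lack prtH and forsylisin, although whether it is less virulent is unknown.

Begin with de novo assembly. Cluster the genomes with references spanning the genus at 95% average nucleotide identity, and verify that clusters correspond to clades and not to assembly quality. Then map each sample, however shallow, to *T. forsythia* alone and competitively with both groups of relatives. A substantial transfer of reads, with fewer mismatches once damage is excluded, points to another species.

In that event, map against all species clusters, including oral metagenome-assembled genomes, flag mixtures, and align each species separately. This correction has yet to be fully validated. Check gene absences using short reads and GC content, allowing for hits from neighbouring species.

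If the monkeys' genomes cluster outside *T. forsythia*, report a different species and make no claim that *T. forsythia* lost genes.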